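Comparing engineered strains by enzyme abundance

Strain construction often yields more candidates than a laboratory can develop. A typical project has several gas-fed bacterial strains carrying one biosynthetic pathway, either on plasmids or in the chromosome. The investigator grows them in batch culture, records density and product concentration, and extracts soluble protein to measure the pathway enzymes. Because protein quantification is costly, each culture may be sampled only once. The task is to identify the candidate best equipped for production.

The most consequential choice is when to collect the cells. Exponential cultures give consistent measurements, which makes it tempting to dismiss later changes as interference. Yet strains with equal early enzyme levels can be far apart when growth ends, and antibiotic selection does not ensure that plasmid expression lasts. The ability to sustain expression may be what marks the better producer.

A single harvest therefore belongs in early stationary phase. Locate each strain's plateau with a pilot in the intended vessel, keep gas available, and collect triplicate cultures before density decreases. Hold antibiotic exposure and pH regime alike across strains. Measure the enzymes against peptide standards, express them per microgram of soluble protein, and examine both operon and pathway totals.

An additional early exponential harvest gives retention, defined as late abundance divided by early abundance. A retention of 0.5 means that the pathway's share of protein has halved.

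This practice rests on limited, correlative evidence, and final titers take precedence. Exponential sampling still suits initial promoter strength and products formed only during growth.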